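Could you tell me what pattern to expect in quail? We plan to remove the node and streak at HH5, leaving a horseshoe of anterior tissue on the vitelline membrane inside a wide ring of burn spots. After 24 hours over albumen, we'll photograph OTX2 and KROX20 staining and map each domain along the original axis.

Your horseshoe has two free arms and room around it. Growing tissue released from its attachments can fold into vacant space, taking its markers along.

In chick, the separated neural halves grow forwards, collide and bulge backwards into the gap, often leaving OTX2 in several patches behind KROX20. I suspect quail will do likewise, and your map would then suggest reversed polarity when the tissue had only moved. Filming a few cultures would settle it.

I'd also borrow the chick remedy, which needs both closure and tight confinement. Clear off yolk and saline, nudge the arms together until they touch, and bring the burns close around the entire explant, using an iron at about 250°C. Work out a distance that avoids scorching quail tissue, and note the orientation. If the remedy transfers, you should see a healed midline with OTX2 in front.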